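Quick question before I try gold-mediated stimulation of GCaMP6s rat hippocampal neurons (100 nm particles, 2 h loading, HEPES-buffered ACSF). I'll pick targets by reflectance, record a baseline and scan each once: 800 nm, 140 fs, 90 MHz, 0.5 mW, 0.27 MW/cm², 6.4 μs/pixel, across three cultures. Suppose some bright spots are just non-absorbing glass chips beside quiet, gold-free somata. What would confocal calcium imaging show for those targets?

A glass chip can reflect enough to be picked as a target, but without absorption it produces no hot spot. Any response would have to come from the beam acting on the neuron itself, which femtosecond pulses can do at sufficient intensity.

Your 0.5 mW at 90 MHz is only about 6 pJ per pulse, with a peak intensity of roughly 2 × 10¹⁰ W/cm². Routine two-photon imaging uses several to tens of milliwatts at similar dwell times without firing neurons, and direct stimulation generally takes tens of milliwatts or prolonged exposure. At a tenth of even a gentle imaging power, two-photon excitation is a hundredfold lower. Water absorbs so weakly at 800 nm that heating will be far below a tenth of a degree, and glass lacks the plasmonic field enhancement that could make up the shortfall.

Those targets should therefore give flat GCaMP6s traces. The spots will stay bright in reflectance, while the neighbouring somata remain at baseline, with ΔF/F within noise and no transient locked to the scan.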